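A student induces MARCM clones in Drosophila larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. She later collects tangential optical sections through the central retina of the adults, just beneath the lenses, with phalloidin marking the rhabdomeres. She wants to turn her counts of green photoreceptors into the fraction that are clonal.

A photoreceptor turns green when its lineage loses Gal80, so green counts equal clonal counts provided nothing else contributes. That condition fails in larval optic stalks, where Bolwig's nerve carries GFP despite Tub-Gal80 and adds a bundle. These sections, however, sample cells within adult ommatidia, and the larval nerve does not run through them.

The ordinary calculation follows. If G of the N photoreceptors examined are green, the clonal fraction is G/N, with nothing to subtract. She should calculate this for each eye and summarize across flies.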